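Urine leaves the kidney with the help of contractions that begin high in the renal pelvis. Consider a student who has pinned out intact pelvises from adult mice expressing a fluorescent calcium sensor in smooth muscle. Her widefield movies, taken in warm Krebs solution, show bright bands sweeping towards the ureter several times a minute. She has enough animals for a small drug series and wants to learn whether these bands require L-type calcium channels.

The answer must rest on several blockers, each at several concentrations, because a single dihydropyridine can deliver either verdict. At 1 µM, nicardipine tends to leave wave frequency and spread intact, whereas isradipine can remove all visible waves. Survival may reflect Cav1.3, which is less sensitive to these drugs than Cav1.2 and has more abundant transcripts here. Disappearance may involve isradipine's additional action on T-type channels.

1. Allocate pelvises to nicardipine, isradipine, the selective T-type blocker TTA-A2, or vehicle on the same schedule. Begin with three mice each, and use their variance to size the full experiment.
2. Record a baseline, then raise the concentration tenfold at a time from 1 nM to 10 µM. Equilibrate for ten minutes before every five-minute movie.
3. Score frequency and amplitude in proximal and distal regions separately, expecting roughly half of untreated waves to die out on the way.
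4. Make a space-time map from a line along the pelvis. For every wave, including short ones, calculate 100 × its distance / the longest distance in that movie. Average within each mouse.
5. Follow wall displacement, since irregular contractions can outlast visible fluorescence.

L-type dependence is supported when both dihydropyridines suppress waves at submicromolar concentrations. When isradipine alone succeeds, write "isradipine-sensitive waves" and list Cav1.3 block, T-type block, or both as possibilities. Fewer or shorter waves in TTA-A2 indicate a T-type contribution but leave isradipine's target open. Persistent waves do not establish L-type independence, even if the response to 60 mM KCl is lost, because depolarised channels are more readily blocked.

The evidence for this drug difference is limited, and its cause is untested. Naming a subtype takes cell-specific deletion or dihydropyridine-insensitive mutants, and a muscle sensor cannot show which cells a drug acted on.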